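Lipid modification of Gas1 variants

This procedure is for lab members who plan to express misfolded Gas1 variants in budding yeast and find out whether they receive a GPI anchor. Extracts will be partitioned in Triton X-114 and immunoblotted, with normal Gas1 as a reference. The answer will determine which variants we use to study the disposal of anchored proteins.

Most people would first call anything aqueous unanchored. However, certain anchored prion mutants stay partly aqueous in mouse N2a lysates, which is reason to check Gas1 directly.

1. Incubate the native detergent phase with and without the phospholipase PIPLC, then repartition, following normal Gas1 too. A variant that shifts has an anchor.
2. If only the control shifts, or a sizeable aqueous pool matters, mix 120 µL of that material in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride. Allow 45 minutes at room temperature for denaturation.
3. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer, separate at 37°C and discard the aqueous phase. Never skip this, as PIPLC is ineffective with about 0.5 M guanidine remaining.
4. Clear the detergent phase on ice with 550 µL of 0.1% buffer. Incubate matched samples with and without 8 U PIPLC for 2.5 hours at room temperature and repartition, because unfolding alone might explain detergent entry.
5. Leave unreleased variants unclassified, since anchors can resist PIPLC. Select the released variants for disposal studies.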